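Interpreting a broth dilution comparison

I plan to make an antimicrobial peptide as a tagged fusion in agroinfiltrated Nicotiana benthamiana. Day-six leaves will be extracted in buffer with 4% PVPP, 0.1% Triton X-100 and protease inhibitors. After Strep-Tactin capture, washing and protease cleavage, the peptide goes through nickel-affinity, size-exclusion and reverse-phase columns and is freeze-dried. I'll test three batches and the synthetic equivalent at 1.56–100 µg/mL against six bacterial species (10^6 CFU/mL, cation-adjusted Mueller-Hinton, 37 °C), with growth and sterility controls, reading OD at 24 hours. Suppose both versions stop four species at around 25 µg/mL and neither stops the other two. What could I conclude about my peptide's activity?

The main question with a plant-made preparation is whether something carried over from the extraction, such as Triton, protease inhibitors or leaf phenolics, is stopping the bacteria. It would have to survive a washed affinity capture and three further columns at an inhibitory concentration in all three batches. It would then have to mimic both the potency and the species pattern of the synthetic peptide, which never met a leaf or that buffer. That is too unlikely to affect your reading.

You could conclude that the peptide itself inhibits four of the six species, with a minimum inhibitory concentration of about 25 µg/mL under these conditions, while its MIC for the other two exceeds 100 µg/mL. Because you are reading OD, this describes growth inhibition, which may or may not involve killing. Your plant system reproducibly yields active peptide that matches the synthetic version in spectrum and, within the roughly twofold resolution of the dilution series, in potency.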